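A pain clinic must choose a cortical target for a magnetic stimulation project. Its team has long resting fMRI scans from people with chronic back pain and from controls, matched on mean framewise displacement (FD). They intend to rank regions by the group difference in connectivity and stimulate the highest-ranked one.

**1. Why might the ranking mislead?**

Matching equalizes only average displacement. Patients' movements could be spikier, slower or more persistent, creating connectivity differences that elevate the wrong region.

**2. What should precede target selection?**

Compute distribution, spectral and persistence features from the FD traces, standardize them, and extract principal components. Compare the groups on these, then rerank regions with about five as covariates.

**3. When is that adjustment sufficient?**

Regress the components out of connectivity, adding more until the features cannot predict the residuals in a permutation test. This addresses measured motion only.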